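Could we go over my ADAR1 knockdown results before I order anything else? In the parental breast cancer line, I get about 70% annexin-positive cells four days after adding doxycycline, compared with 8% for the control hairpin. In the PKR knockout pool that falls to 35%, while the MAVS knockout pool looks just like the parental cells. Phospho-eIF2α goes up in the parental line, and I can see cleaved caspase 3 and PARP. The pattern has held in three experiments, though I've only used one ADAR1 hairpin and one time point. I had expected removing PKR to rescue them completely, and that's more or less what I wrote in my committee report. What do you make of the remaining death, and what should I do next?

PKR accounts for at least half of the excess death, so your report needs only a modest correction. I'd consider three explanations for the remainder, in this order.

1. Your pool may still contain cells with PKR. Blot for PKR and phospho-eIF2α after doxycycline. Roughly 40% of cells would need to retain function to explain everything, which should be obvious. If so, re-edit or use several clones.
2. Another sensor may contribute, most likely OAS with RNase L. Look for characteristic rRNA cleavage on a Bioanalyzer, and if it's there, knock out RNase L in the PKR-null background. MDA5 signalling is less likely, provided your MAVS pool is well edited, although PKR could mask it.
3. The hairpin may have off-target toxicity. Test a second hairpin or rescue with hairpin-resistant ADAR1 p150, which you'll need for publication anyway.

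Start with the blot and RNA from one induction, and order only the second hairpin for now. Include the control hairpin plus doxycycline in the PKR pool, since its baseline may exceed 8%. Then follow annexin and live cell counts on days two, four and six, collecting floaters, to distinguish rescue from delay. If death remains unexplained, try a PKR/MAVS double knockout.

I'd tell the committee that death is substantially PKR-dependent, with no detectable protection from MAVS loss alone.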